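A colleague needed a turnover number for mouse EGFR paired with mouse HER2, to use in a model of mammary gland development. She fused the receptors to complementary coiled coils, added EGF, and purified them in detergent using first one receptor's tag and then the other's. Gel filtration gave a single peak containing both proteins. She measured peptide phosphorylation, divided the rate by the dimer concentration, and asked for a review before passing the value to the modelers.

The value describes her preparation, and she cannot assign it to the heterodimer until she knows its composition. EGF drives EGFR to pair with itself much more strongly than with HER2. Even after tethering and three columns, about half the dimers could be EGFR homodimers, which can coelute with the heterodimer while the gel still shows both bands. Evidence for that proportion is thin, so she needs her own figure.

First, she should give the receptors different fluorescent tags and run fluorescence-detection gel filtration with and without EGF and the tether. If homodimers form readily but heterodimers need tethering, contamination is plausible.

Second, and most important, she should measure the EGFR:HER2 molar ratio, R, in the assayed pool by calibrated fluorescence or quantitative mass spectrometry, checking for drift across the peak. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1). A ratio of 3 means an equal mixture.

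Third, she should classify cryo-EM particles with both species allowed, counting before discarding any classes. Heterodimer ectodomains may tilt relative to the micelle while homodimers stand upright. The counts give only an approximate check.

Fourth, she should replace EGFR's dimerization arm with a flexible linker, which disrupts homodimers while sparing HER2 binding and phosphorylation. Replacing HER2's arm impairs both readouts and supplies a negative control. The human precursor positions are 266–281 and 270–285, respectively. She must map them onto the mouse proteins, confirm their effects and recheck composition, since these variants are unvalidated for purification or turnover.

Finally, she should assay EGFR homodimers under matched conditions to obtain k_AA. Assuming independent contributions, her observed turnover, k_obs, gives the heterodimer value k_AB = [k_obs − (1 − f) × k_AA]/f. She should propagate the uncertainty in f and compare with the EGFR arm variant.

Meanwhile, she should label the homodimer contribution undetermined. At f = 0.5, the true rate could be anywhere from zero to twice her value. Even the corrected rate will describe tethered receptors in detergent, whereas their contacts in cells are transient.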